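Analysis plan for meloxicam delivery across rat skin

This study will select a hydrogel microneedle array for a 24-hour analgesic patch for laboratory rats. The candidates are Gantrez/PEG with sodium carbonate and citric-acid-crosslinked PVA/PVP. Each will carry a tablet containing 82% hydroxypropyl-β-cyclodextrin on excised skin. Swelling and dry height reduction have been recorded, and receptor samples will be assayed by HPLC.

Intact removal will be assessed before permeation, because concentrated cyclodextrin can detach Gantrez/PEG tips even when dry performance is good. PVA/PVP is expected to survive, although evidence is limited. Each gel will undergo full wear with the actual tablet and a glucose-substituted control. Arrays and unwiped sites will be inspected under magnification, and each replicate scored as 100 × needles missing tips / needles originally present. Loss exclusive to cyclodextrin will disqualify that gel, whereas loss in controls will prompt review of curing, swelling and handling. Only intact pairings will be ranked.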